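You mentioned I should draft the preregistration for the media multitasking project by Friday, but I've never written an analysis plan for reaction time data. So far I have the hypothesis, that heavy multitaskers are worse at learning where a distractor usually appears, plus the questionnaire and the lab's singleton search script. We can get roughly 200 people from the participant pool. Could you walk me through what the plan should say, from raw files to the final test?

Build the plan around one test: the correlation between the continuous multitasking score and a learning score, defined as mean RT with the distractor at rare locations minus mean RT at the frequent location. You predict a negative correlation. First check that our script includes and logs a frequent location and distractor-absent trials.

Then describe the processing in order. Merge trial files and questionnaires by ID, and state the questionnaire formula. Exclude incomplete sessions and people below 75% accuracy. Drop practice, errors, timeouts and RTs under 200 ms, then those beyond 2.5 SD of each person's condition mean.

For the analysis, confirm group learning with a paired t test, then report the Pearson correlation, two-sided at .05, with its confidence interval. More distractible people have more to suppress, so also report the partial correlation controlling for capture (rare-location minus distractor-absent RT), using separate rare-location trials for each score to avoid shared noise. Add a regression controlling for distractor-absent RT as a secondary check, since slower people tend to show larger differences.

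Fix your stopping rule at 200 people tested, which gives about 80% power for r = .20 before exclusions. Commit to reporting split-half reliability, because learning scores are often noisy enough to make a null result inconclusive. Extreme participants can inflate reliability and correlations, so repeat both without bivariate outliers (squared robust Mahalanobis distance above 13.8). Attribute the association to learning only if it survives this and the capture adjustment.

Before Friday, run yourself through the task and take that file all the way to a score, which will expose any missing decisions. The AsPredicted template is enough for the draft.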